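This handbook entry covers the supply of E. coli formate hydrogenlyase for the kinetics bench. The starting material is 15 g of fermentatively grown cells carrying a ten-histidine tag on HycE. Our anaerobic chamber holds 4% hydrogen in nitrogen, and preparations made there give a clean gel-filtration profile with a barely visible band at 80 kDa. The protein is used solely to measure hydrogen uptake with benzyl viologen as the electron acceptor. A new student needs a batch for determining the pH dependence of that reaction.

Use the normal anaerobic preparation. A hydrogen-containing chamber is a problem when the experiment needs the formate dehydrogenase FdhF, because almost all of that subunit is lost there, and work on its contacts calls for purification in air. Hydrogen uptake with a dye does not require FdhF. The faint 80 kDa band is therefore no obstacle, whereas air would cut the activity you want roughly 20-fold.

1. Degas the buffers and let them equilibrate in the chamber, since dissolved oxygen can damage the [NiFe] site and its neighbouring cluster.
2. Suspend the cells in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. Break them by sonication or pressure, whichever you can keep free of oxygen.
3. Spin at 4,000g for 15 minutes to remove debris, then at 100,000g for one hour to collect membranes. Use sealed tubes whenever the sample leaves the chamber.
4. Extract the membranes for one hour with 0.5% LMNG. Include 0.005% LMNG in all later buffers to keep the complex soluble.
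5. Load and wash the nickel resin with 50 mM imidazole to limit nonspecific binding. Raise the concentration to elute, expecting the protein at about 70–300 mM.
6. Gel-filter in imidazole-free buffer and collect the earlier main species. The later one is missing the membrane subunits HycC and HycD.
7. Check the Hyc subunits on a gel and assay the fractions anaerobically. Pool by composition and activity, as activity is the property this experiment depends on.
8. Run the pH series on a single pool, with a no-enzyme blank at each pH, so that batch differences and background dye reduction do not distort the curve.

Record the results as hydrogen-uptake activity of the anaerobically purified complex. There is no reason to change the atmosphere or to chase the weak band.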